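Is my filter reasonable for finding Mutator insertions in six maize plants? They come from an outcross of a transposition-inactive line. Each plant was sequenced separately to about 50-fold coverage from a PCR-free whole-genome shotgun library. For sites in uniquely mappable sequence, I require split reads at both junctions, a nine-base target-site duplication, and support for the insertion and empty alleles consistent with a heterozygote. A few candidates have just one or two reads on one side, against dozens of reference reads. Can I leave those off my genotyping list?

Yes, your filter suits these data.

Requiring two junctions and a typical abundance causes trouble when libraries are amplified outward from the transposon's terminal repeat. Each junction then amplifies with its own efficiency, and many cycles turn small differences into missing ends and wildly uneven counts. In that setting you would accept either end and rely on agreement between independently sampled pools.

Your libraries are PCR-free shotgun libraries, so that compounding never took place. Both junctions are sampled from randomly broken DNA at broadly similar rates. At 50-fold coverage, a heterozygous insertion chromosome is covered about 25-fold, and in unique sequence you should comfortably see both sides. One or two reads against dozens of reference reads are more likely to be a chimeric fragment or a misalignment.

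Go ahead and require both junctions, the duplication, and an allele fraction broadly around one half, leaving room for sampling noise and some bias toward the reference. Drop the stray candidates, design primers for the rest, and follow them in the progeny as usual.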